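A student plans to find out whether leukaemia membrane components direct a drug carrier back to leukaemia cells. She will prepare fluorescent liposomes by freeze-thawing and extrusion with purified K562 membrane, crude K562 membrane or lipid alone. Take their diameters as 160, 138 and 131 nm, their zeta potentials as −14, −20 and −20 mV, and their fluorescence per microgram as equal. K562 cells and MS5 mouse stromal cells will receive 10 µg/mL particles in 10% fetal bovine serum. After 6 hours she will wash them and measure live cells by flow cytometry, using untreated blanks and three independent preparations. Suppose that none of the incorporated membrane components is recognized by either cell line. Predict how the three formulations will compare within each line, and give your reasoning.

Within each cell line, the three formulations should give broadly similar fluorescence above the untreated blank, with no substantial advantage for either membrane preparation.

Homing requires something on the particle to bind something on the cell. Without that recognition, all three are taken up through nonspecific adsorption and endocytosis. The cells receive the same mass of equally fluorescent material for the same time, so similar uptake will give similar signals.

Could the larger size and weaker charge of the purified-membrane liposomes set them apart? That would require a real change in how they contact or enter cells. However, particles of 131 to 160 nm use much the same uptake routes, and a 6 mV gap between mildly negative surfaces is small, especially once adsorbed serum proteins partly mask it. Any resulting difference should be modest.

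K562 and MS5 cells may differ in overall signal because they differ in size and endocytic activity. That would apply to the lipid-only particles too, and would not indicate targeting to leukaemia cells.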